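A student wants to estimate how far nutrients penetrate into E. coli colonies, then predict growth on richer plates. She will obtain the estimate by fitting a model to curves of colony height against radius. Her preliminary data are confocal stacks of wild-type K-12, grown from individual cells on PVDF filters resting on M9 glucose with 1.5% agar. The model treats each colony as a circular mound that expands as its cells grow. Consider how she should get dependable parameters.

She should collect the profiles for fitting from a ΔfliC strain, which makes no flagellin.

**Question 1. Why could the existing stacks give a misleading penetration depth?**

Hard agar does not stop flagellar movement on the filter above it. Motile cells yield asymmetric colonies whose shapes vary between replicates. Averaging around a center then mixes short and long radii, creating an edge profile that may describe no real section. Since the model explains shape through growth alone, it can absorb this distortion into its nutrient parameters and pass the error on to its predictions.

**Question 2. How should she produce suitable colonies?**

She deletes *fliC*, supplies a constitutively expressed chromosomal fluorescent protein, and uses this background for controls and all later variants. Adhesin and matrix genes remain intact. Removing phase-variable *flu* or *fimA* is not needed for uniformity and risks changing the geometry.

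After five hours of growth in LB, she transfers cells at about 1:5,000 to M9 plus 0.5% glucose. She shakes them for 16–22 hours at 37°C, diluting as necessary to hold OD600 under 0.6. Next she filters an aliquot onto sterile 0.45 µm PVDF, at a density microscopically confirmed to give separated single cells. She promptly places the filter, bacteria uppermost, on 8 mL of M9 glucose with 1.5% agar in a 35 mm dish and incubates at 37°C.

**Question 3. What must she verify before trusting the fit?**

Evidence for the deletion is qualitative and confined to one setup, so she images both strains at 24 hours. She checks circularity and agreement among directions, then averages radially and overlays independent replicates, examining slopes as well as dimensions. Replicates must share an age because growth becomes linear at roughly 24–32 hours. Heights should come from the exterior boundary, as oxygen-dependent fluorescence misses the anoxic interior. Her parameters should not be assumed to describe colonies whose spreading or matrix depends on flagella.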